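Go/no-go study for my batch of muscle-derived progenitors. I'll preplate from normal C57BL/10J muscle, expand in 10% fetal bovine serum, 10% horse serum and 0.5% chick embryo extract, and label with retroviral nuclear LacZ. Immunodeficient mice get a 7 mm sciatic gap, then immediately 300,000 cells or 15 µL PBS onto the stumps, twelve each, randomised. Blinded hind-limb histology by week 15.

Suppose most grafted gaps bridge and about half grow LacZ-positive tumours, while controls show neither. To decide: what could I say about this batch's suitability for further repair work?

The tumours are LacZ-positive, and a nuclear label ties them to the grafted cells. Their absence from PBS controls agrees with that. Could the stock have been transformed already, through expansion or retroviral insertion, before it met the injured nerve? It could, and this design can't separate that from transformation at the injury site. That would matter for a claim that the nerve environment causes the tumours. The decision here is only whether this batch is fit for nerve repair, and under either explanation it forms tumours at the intended site and dose.

Roughly six of twelve animals within 15 weeks is far beyond an acceptable risk. Even allowing for the small sample, the true rate is unlikely to be below about one in five. Bridging suggests that the graft helps tissue span the gap, but doesn't establish functional recovery or offset the tumours.

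The decision is no-go. Record the batch, as prepared and labelled, as tumorigenic in this model and withdraw it from repair work.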